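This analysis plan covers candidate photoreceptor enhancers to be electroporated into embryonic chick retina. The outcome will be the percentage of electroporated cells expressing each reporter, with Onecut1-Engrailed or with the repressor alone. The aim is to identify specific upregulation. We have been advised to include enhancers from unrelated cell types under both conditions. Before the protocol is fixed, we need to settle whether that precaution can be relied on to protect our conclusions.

Yes, it can be relied on to expose a rise that unrelated enhancers share, although it does not identify the cause. The fusion raises several reporters in this tissue roughly 2- to 4-fold, an unrelated one among them, while an enhancerless vector stays silent. Because a single reference could miss this, we will include two or three from different unrelated cell types, in the candidates' backbone and with countable baselines. Each fold change will be the mean percentage with fusion divided by the mean with repressor alone. No candidate will be declared specifically upregulated if the references rise as much.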